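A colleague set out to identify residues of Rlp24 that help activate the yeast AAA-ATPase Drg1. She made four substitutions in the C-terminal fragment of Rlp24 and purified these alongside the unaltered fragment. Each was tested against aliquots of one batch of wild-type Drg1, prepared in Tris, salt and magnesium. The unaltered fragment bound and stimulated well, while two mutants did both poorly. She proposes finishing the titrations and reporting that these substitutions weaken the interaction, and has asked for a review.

Keep comparing every mutant fragment with the unaltered fragment on that same Drg1 batch. This control makes the differences attributable to the fragments, and her plan is sound.

A different design would be needed if the substitutions were in the ATPase. AAA-ATPase variants can respond unequally to purification without nucleotide, producing false losses of function or masking real defects, and a short ATP incubation may leave those differences intact. That situation calls for purifying wild type and all variants both with and without ADP. Here the substitutions lie in a partner fragment with no nucleotide site. The ATPase has the same history in every reaction, and it responds to the positive control. She can finish with her current buffers as follows.

1. Confirm that the fragments are intact, soluble and accurately quantified, since degraded or aggregated material can resemble a weak binder.
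2. Measure Drg1 alone in each run to establish its basal rate. Include each fragment alone to detect contaminating ATPase activity.
3. Titrate the fragments at fixed Drg1, ATP and magnesium concentrations, reaching saturation where possible. This separates a need for more fragment from a lower maximum stimulation.
4. Report basal and stimulated specific activities together with their ratio. State clearly when a curve has not reached a plateau.
5. Complete the binding series with ATP matched between sample and running buffer. Subtract the reference signal, and examine dissociation as well as association.
6. Repeat with independently prepared fragments, always including the unaltered control. If the Drg1 runs out, test the full set together on the next batch.

If the two fragments pass the quality checks and remain weak in the repeats, she can report that their substitutions impair binding to Drg1 and its stimulation under these assay conditions.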